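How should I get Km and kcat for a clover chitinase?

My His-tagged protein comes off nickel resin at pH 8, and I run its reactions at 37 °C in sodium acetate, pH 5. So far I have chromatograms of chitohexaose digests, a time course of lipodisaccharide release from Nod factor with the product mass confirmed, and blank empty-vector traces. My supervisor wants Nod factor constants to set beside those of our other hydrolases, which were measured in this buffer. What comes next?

The standard route is to keep your purification and measure initial rates in acetate, and its weakness is that it can hide Nod factor cleavage in an enzyme that still digests chitin. Someone who sees chitin products alone should therefore try extracting at pH 7.5, adding glycerol and neutralising straight after elution, and assaying fresh at pH 7, with dilution replacing dialysis.

You already have lipodisaccharide accumulating at pH 5. There is no false negative to rescue, and acetate is the buffer your comparison needs, so carry on as follows.

1. Make three independent purifications by your existing procedure, since constants can vary considerably between batches.
2. Estimate each enzyme concentration against BSA standards on a gel, and convert it to molar units using the mass of the tagged protein.
3. Set up a Nod factor concentration series in your acetate buffer, extending below and above the Km suggested by a pilot run. Hold any DMSO constant and include empty-vector reactions.
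4. Incubate at 37 °C. Use your time course to choose times that leave conversion below 25%, checking the lowest substrate concentration especially.
5. Stop each reaction with an equal volume of n-butanol, dry the upper phase, and take it up in a little DMSO.
6. Run the samples on C18 in 35% acetonitrile with 40 mM ammonium acetate. Quantify the product you have identified, and divide its concentration in the reaction by the incubation time to obtain v.
7. Fit v = Vmax[S]/(Km + [S]) for each batch, then calculate kcat = Vmax/[E].

Report the means and standard deviations together with the buffer, temperature and Nod factor used. These will be valid constants for pH 5, although they will not tell you where the enzyme's optimum lies.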